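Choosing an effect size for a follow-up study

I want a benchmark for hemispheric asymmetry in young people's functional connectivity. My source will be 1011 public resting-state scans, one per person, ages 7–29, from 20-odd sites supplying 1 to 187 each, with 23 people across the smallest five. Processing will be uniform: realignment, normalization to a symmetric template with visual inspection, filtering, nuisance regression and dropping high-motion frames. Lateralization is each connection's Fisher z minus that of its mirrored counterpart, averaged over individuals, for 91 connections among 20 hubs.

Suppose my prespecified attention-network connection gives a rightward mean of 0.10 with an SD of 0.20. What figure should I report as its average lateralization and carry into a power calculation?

Let's start with what a paired effect size relies on: independent people, each supplying a comparable difference. We have one scan per person, uniform processing and a symmetric template. Each subtraction happens within one head and scanner, so influences shared by both hemispheres largely cancel. The connection was also prespecified, so we haven't inflated it by picking the best of 91.

Could the tiny sites spoil comparability? Together they supply 23 of 1011 people, or about 2.3%. Even if all were biased in the same direction by a full SD of 0.20, our mean would move by less than 0.005, and the SD would rise by only about 1%. We can keep them.

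A large site has more leverage, but even the biggest, at 18.5%, would need an offset as large as the whole effect to move our mean by about 0.02. Site differences are more likely to widen our interval somewhat than to change the benchmark, and their variance is already in the pooled SD.

So we report a mean rightward lateralization of 0.10 Fisher z units, with an SD of 0.20, and carry forward a standardized paired effect of 0.5. The simple standard error is 0.0063, giving a 95% interval of about 0.088 to 0.112 before allowing for site clustering. To detect that asymmetry against zero with similar ages, scan lengths and processing, we need about 34 usable participants for 80% power, or 44 for 90%, at a two-sided alpha of 0.05.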